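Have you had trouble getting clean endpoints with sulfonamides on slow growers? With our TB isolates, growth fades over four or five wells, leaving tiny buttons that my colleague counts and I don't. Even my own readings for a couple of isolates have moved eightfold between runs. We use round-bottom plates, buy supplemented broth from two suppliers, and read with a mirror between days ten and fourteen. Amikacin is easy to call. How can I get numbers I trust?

Trailing is normal with sulfonamides, because cells keep dividing until their folate runs down. Call the MIC at 80% inhibition, ignoring tiny buttons.

- Add a drug-free well with one fifth of the inoculum as a visual guide to the cutoff. Photograph plates and score independently.
- Standardize fresh, declumped inocula to about 100,000 CFU/mL and check by plating, since heavy inocula worsen trailing.
- Use one broth and supplement lot, because antagonists such as PABA vary. Compare suppliers side by side once.
- Read as soon as a 1:100 inoculum control shows clear growth, since endpoints creep upward.

Include H37Rv each run and aim for agreement within one dilution. For stubborn isolates, use resazurin with a fixed fluorescence cutoff, or agar proportion.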